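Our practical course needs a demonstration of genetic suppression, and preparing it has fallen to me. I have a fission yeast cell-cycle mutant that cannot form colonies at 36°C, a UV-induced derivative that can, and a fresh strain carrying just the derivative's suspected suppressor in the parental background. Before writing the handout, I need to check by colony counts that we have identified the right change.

An empty plate at 36°C could fool me into discarding a good allele. UV may have supplied helper mutations that my fresh strain lacks, leaving it improved but still inviable. So I'll try the parent at 35.5°C, 35°C and downward until colonies start forming, then compare plating efficiency for all three strains across that whole range, including 36°C. Outperforming the parent only at the cooler end would demonstrate partial suppression. Half a degree might reveal it, though there is little evidence for any fixed gap, and my own plates must settle that.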